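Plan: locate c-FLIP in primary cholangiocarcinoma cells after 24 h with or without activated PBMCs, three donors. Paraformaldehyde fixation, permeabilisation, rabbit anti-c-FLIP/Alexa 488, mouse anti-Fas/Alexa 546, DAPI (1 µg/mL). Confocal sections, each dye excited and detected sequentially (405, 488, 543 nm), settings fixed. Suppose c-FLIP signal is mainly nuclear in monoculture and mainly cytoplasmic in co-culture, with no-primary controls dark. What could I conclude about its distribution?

Let's first ask whether DAPI could masquerade as nuclear c-FLIP. We can't assume that error cancels, because co-culture may change chromatin condensation and DAPI brightness. However, it would have to supply most of the nuclear green signal. DAPI is essentially unexcited at 488 nm, we acquire sequentially, and our no-primary controls contain DAPI yet stay dark.

Those controls lack the Fas signal, which might rise in co-culture and mimic cytoplasmic c-FLIP. But Alexa 546 is only weakly excited at 488 nm and emits mostly beyond a normal green window. That is far too little to reverse the pattern, and it wouldn't remove nuclear staining.

What else differs? Co-culture adds PBMCs with their own c-FLIP, and perhaps dying tumour cells. Confocal sections and DAPI let us distinguish large, intact carcinoma cells from small leukocytes and fragmented nuclei, so these are unlikely to explain the pattern.

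We can therefore conclude that c-FLIP immunoreactivity shifts from mainly nuclear to mainly cytoplasmic in these cells after 24 hours with activated PBMCs. That describes its distribution, leaving open whether existing protein was exported or the two pools changed through synthesis and degradation.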